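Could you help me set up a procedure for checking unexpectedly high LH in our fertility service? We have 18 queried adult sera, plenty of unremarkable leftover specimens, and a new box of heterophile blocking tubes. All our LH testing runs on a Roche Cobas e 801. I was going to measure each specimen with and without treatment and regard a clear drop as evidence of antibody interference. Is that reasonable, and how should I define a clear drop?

Your plan is reasonable. The setting in which these tubes are known to cause trouble for LH is the Beckman Access/DxI assay, where some treated sera read many times too high. The suspected cause is a reaction between mouse antibodies in the blocker and goat anti-mouse complexes on the particles. Your Cobas assay uses streptavidin-coated particles, and its LH results ordinarily change very little with treatment. You can use the conventional before-and-after comparison.

1. Divide each queried serum into two portions. Treat one using the volume and incubation time in the tube instructions, and hold the other in a plain tube under the same conditions.

2. Prepare several unremarkable specimens in the same way. They provide the routine verification that any new blocking product needs.

3. Measure both members of each pair in the same run, so that calibration drift does not contribute to the difference.

4. Measure replicates at relevant LH concentrations and calculate the coefficient of variation (CV) as the standard deviation divided by the mean. Set your change limit at about 2.8 × CV. For example, a CV of 3% gives a limit of roughly 8%. Check that the control pairs generally fall within it.

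5. Calculate the percentage change as 100 × (treated − untreated)/untreated. List it for every patient, since the decision concerns individual specimens.

6. Read a fall well beyond the limit, with stable controls, as evidence of heterophile interference. Tell the clinician that the original LH is unreliable, and note the finding for future immunoassay requests. Blocking can be incomplete, so the treated number may still be imperfect.

7. Report an unchanged pair as showing no interference detectable with this blocker. If the LH remains clinically implausible, continue with serial dilution or another manufacturer's assay, as you would in any interference investigation.

You can start with the 18 sera on your own analyzer.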